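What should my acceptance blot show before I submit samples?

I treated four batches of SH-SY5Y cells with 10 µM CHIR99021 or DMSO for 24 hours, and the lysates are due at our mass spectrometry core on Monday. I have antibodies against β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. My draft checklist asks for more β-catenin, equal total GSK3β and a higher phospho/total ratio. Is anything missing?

Best answer: Remove the last two requirements. Besides inhibiting GSK3β, CHIR99021 can lower the amount of the protein, including in your cells at your dose and duration. Demanding equal bands could reject properly treated batches. It also makes the ratio misleading: if total protein halves and the phospho band stays constant, the ratio doubles with no extra phosphorylated protein.

Judge loading by GAPDH or a total-protein stain, then calculate this separately for each of your three targets:

Fold change = (band/loading control) in treated cells ÷ (band/loading control) in matched DMSO.

Pass a batch when β-catenin rises and loading is comparable, and state on the checklist that lower GSK3β is acceptable. Record phospho-Ser9 for information only, since the drug competes with ATP and does not need that phosphorylation. Show any ratio with both components.

There is no universal β-catenin cutoff. Choose one beyond the variation between DMSO replicates, using several independent pilot batches, ideally confirmed by AXIN2 induction. Check that confirmed batches pass and DMSO-only comparisons fail. The GSK3β decrease has no established typical size, so don't require it without validating it yourself.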